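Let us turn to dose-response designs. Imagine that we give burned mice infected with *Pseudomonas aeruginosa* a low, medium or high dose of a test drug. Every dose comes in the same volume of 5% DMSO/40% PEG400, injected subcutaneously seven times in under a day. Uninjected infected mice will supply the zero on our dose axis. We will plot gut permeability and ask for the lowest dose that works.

Look carefully at that zero. Between it and the lowest dose, we add both drug and vehicle, and this vehicle alone cuts permeability by roughly half in such mice. An inert drug would seem effective at every dose. The proper zero is vehicle at the same volume, site and schedule. Could we just use another vehicle? We should first pilot this one against equal-volume saline and no injections, because whether solvents or fluid bring the benefit is an open question. So anchor your curve on vehicle-injected mice, and judge each dose against them.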